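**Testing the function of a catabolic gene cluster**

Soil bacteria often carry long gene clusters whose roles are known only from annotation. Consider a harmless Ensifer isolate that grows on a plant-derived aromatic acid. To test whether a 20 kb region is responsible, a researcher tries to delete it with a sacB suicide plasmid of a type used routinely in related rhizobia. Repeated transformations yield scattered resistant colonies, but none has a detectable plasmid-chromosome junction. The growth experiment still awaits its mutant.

A suicide plasmid has only a brief opportunity to recombine, and related bacteria can differ greatly in whether it does. When integrants are absent, larger screens and stronger counterselection act on a population that contains nothing useful. A replicating donor should extend that opportunity over many generations. Because it confers resistance without recombining, its cassette and backbone must be marked separately.

Support for this approach is narrow and comes from Agrobacterium. In another genus, first confirm that pVS1 replicates, that both colors show, and that sacB confers sucrose sensitivity. Also check that the parent grows on the minimal medium and is inhibited by the chosen antibiotics.

1. Assemble a pVS1 vector, free of T-DNA borders, with sacB, eforRed, and a resistance gene on its backbone.
2. Add about 1 kb of homology from each side of the cluster. Separate these arms with a spectinomycin resistance and sfGFP cassette bounded by direct FRT repeats.
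3. Introduce the vector by electroporation. Reasonable starting conditions are 100 µg/mL spectinomycin and three days at 28°C.
4. Inoculate about eight transformants into individual antibiotic-free broths and incubate overnight. Omitting this stage can leave too few cells free of plasmid.
5. Spread on M9 supplemented with spectinomycin and 10% sucrose, which demands retention of the cassette and favors loss of the backbone.
6. Purify green, non-red colonies on the same agar, giving the pigment time to appear. Red survivors have escaped counterselection and may be common when recombinants are rare.
7. Establish replacement by PCR with primers external to both arms.
8. Supply Flp on an unstable plasmid. Excision abolishes fluorescence and shortens the PCR product. Passage without selection, then replica-plate to identify cured clones.
9. Sequence the genome, and compare mutant and parent for growth on the aromatic acid.

The finished mutant retains a single FRT site. Ordinary unmarked exchange is therefore still preferred for seamless deletions, and for hosts that readily form verified integrants.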